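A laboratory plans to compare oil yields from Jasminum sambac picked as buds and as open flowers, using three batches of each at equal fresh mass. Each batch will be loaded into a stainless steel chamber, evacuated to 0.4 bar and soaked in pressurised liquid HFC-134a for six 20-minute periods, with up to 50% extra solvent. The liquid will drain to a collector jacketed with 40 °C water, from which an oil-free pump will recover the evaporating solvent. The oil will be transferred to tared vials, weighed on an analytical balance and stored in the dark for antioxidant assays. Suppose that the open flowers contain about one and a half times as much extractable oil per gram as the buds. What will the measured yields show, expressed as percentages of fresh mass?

I'm comparing two small masses divided by the same fresh mass, so I want to know what else reaches the vial, and whether it affects buds and flowers equally. Retained HFC-134a is my first thought. It dissolves in oil under pressure, but it boils at about −26 °C, so most will leave in the 40 °C collector and during transfer at atmospheric pressure. I'd roughly expect a few percent of the oil's mass at most. That residue should scale with the amount of oil and largely cancel in the ratio. To erase the difference, it would have to add 50% to the bud extract alone, which is implausible. It also has no meaningful antioxidant activity.

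Water is less certain to cancel, because equal solvent volumes could carry similar amounts into both extracts and compress the ratio. Water equal to a fifth of the bud oil's mass would turn 1.5 into about 1.4. However, HFC-134a dissolves little water, some leaves with the recovered vapour, and any substantial remainder would form a separate phase that I could leave behind when transferring the oil. A fixed film of oil lost on the collector would push the ratio slightly the other way.

I also wonder whether closed buds extract less completely than exposed petals. That would exaggerate the difference, but evacuation followed by two hours of repeated soaking in a low-viscosity liquid should give good access to both, so I expect only a modest effect.

I therefore expect the open flowers to give about one and a half times the buds' measured yield. Both figures should be small, probably a few tenths of a percent of fresh mass or less. For illustration, 0.10% from buds would correspond to about 0.15% from open flowers. Weighing the water-free oil once it has stopped degassing should show that difference as planned.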